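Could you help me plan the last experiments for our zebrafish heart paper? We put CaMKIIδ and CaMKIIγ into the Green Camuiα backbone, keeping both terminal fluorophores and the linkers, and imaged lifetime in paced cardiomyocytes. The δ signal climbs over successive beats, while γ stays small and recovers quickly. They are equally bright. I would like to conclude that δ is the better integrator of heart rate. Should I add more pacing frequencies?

Check that both sensors form holoenzymes before you do more pacing. Your backbone preserves α assembly but appears to disrupt β, so neither new construct can be assumed intact. Sustained activity requires phosphorylation between neighbouring subunits, and a poorly assembled γ sensor could produce both features you describe at normal brightness.

Start with fluorescence-detection size-exclusion chromatography. Express each sensor and its singly tagged counterpart separately in HEK293 cells, and load ultracentrifuged lysates onto Superose 6. Measure how much GFP signal elutes later than the counterpart, and rule out proteolysis by denaturing gel.

Cross-check by fluorescence correlation spectroscopy with a monomeric control. Holoenzymes diffuse at roughly 10 µm²/s and truncated monomers at roughly 60 µm²/s, although one fitted value can conceal a mixture.

Next, image mutants lacking the autophosphorylation site. If γ already recovers as quickly as its mutant, it may lack sustained activity.

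Should sizing look abnormal, move the tags or supply untagged subunits, then size and pace again, since lysate cannot establish what happens in heart cells. Your conclusion becomes credible if the difference persists between properly assembled sensors.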